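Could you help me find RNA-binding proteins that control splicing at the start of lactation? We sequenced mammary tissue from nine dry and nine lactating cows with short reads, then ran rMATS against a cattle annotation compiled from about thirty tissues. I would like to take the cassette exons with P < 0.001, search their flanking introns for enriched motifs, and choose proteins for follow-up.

Verify the exon list first, because nonexistent events could distort your motifs. rMATS builds events from annotated isoforms, including those absent from udder. These can swell the list with both real and false events, and your cutoff won't exclude every false one.

Confirm inclusion and skipping separately, using mammary long reads or split reads across each of the three junctions, with all cows pooled. Keep supported events, screen background exons identically, and then run the enrichment. The screen is unvalidated, so check the exons behind your leading motif by RT-PCR.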